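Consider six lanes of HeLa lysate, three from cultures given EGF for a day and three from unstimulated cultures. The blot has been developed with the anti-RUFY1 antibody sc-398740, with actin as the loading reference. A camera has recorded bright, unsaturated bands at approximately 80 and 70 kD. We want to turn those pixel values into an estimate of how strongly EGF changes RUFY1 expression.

Each pixel records background plus light from whatever the antibody bound. A band's signal is therefore S = area × (band mean − background mean), regardless of which protein produced it.

Identity has to come from depletion. For this antibody in HeLa, silencing RUFY1 weakens the 80 kD band but spares the 70 kD band, even though the latter sits where the short isoform should.

After dividing by actin, call the upper control signal L and the non-specific lower signal C. If EGF multiplies L by R and leaves C alone, adding the bands gives:

Apparent fold change = (RL + C)/(L + C) = (1 − f)R + f, where f = C/(L + C).

Thus, when f is one half, a tripling reads as a doubling. Replication cannot remove this bias.

Recovering R requires excluding C. Keep the lower band outside both signal and background boxes, compute S₈₀/S_actin, and divide by its unstimulated average. This measures long-isoform RUFY1 only.

The band assignment has had little independent testing, so verify it with a knockdown lane.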